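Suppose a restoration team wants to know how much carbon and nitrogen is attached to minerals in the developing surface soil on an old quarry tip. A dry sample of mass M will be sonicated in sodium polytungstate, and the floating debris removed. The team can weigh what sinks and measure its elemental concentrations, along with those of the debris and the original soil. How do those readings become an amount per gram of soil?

The drained sediment dries to a soil mass H plus a salt mass S, and holds a carbon mass Q. If the salt adds no carbon, the analyser reads c = Q/(H + S). Therefore:

Carbon pool = Q/M = c × (H + S)/M.

The balance supplies H + S directly, so the salt need never be removed. Washing it out changes Q to Q − L, where L is carbon poured away. After three washes of sandy loam to clay topsoils, L is about a tenth of total soil organic carbon, spanning almost zero to a fifth. Quarry spoil may differ, so compare washed and unwashed replicates before adopting rinses.

The algebra dictates the procedure. Assay the powder for carbon and nitrogen, confirm the analyser tolerates it, and dry, weigh and homogenise the sediment with its salt. Compare summed pools with the original soil.

Nitrogen does not follow automatically. Some polytungstate adds it, and a clean reagent is no assurance of complete recovery. Check that balance separately, and report carbon from the unwashed sediment.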